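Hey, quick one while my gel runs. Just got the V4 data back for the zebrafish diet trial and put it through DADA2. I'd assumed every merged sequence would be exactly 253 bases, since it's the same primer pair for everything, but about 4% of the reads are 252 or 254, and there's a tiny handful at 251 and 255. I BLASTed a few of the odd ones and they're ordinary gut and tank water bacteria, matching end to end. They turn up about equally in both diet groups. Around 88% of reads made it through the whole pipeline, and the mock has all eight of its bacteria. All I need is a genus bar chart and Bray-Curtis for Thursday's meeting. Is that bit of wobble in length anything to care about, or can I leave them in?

Leave them in, that's completely normal. The primers fix where the amplicon starts and ends, but the stretch between them has small natural insertions and deletions in different bacteria. Mostly 253, with some 252 and 254 and a few either side, is just what V4 should look like, and keeping only 253 would throw out real taxa. Your 88% retention and complete mock are reassuring too.

For Thursday, drop any chloroplast, mitochondrial and non-bacterial assignments if you haven't already, since plant ingredients in feed can masquerade as a diet effect. Then plot the top 10 to 15 genera with the rest pooled as Other, and run Bray-Curtis on proportions or rarefied counts, leaving out the mock and any blanks.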